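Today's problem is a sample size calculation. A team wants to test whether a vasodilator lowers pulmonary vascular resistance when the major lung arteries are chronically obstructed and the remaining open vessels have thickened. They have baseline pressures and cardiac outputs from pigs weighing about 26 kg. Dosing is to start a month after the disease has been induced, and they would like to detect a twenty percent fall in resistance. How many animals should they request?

You can't answer until you know that the pigs will have the disease. Give them clot and it dissolves. Give them microspheres, even with snippets of silk, and you generally get mild, peripheral disease. Long silk, on its own, makes lasting plugs in the large arteries, probably because it tangles.

So write this down: sterile size 0 silk, fifteen centimeters per strand. Have thirty ready each time, and expect to need fifteen to thirty. Under anesthesia, ventilate with room air and keep carbon dioxide normal, since vascular tone affects your readings. Advance a long 6 French sheath into one pulmonary artery. Fit a Y-connector in place of the valve, and record through a thin catheter while you inject. Put a single strand in a 10 mL syringe of saline, flush forcefully, and repeat. You'll spend about an hour and 150 mL.

Begin with the smaller left lung. A week later, do the right, beyond the cranial lobe branch. Another week later, return to the left. Your signals to finish are mean pulmonary pressures above 40, then 45, then 50 mmHg. Quit early if output drops, mean systemic pressure slips under 60, or the angiogram shows total occlusion.

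Now wait four weeks. Pressure should be about 50, more than double a sham's, with output down a third and right ventricular ejection fraction near 35 percent. For resistance, subtract left ventricular end-diastolic pressure from mean pulmonary pressure and divide by output, because the wedge may mislead you. Expect around 10 Wood units. Verify plugs on angiograms and at necropsy, and look for thickened arteriolar media in the open lobe. If pressure disappoints, locate the silk before adding anything.

This rests on little evidence, so take your variance from your own pilot, then add animals for acute right ventricular deaths. And limit your claims: silk inflames, it imperfectly mimics organized thrombus, and these hearts are still compensating.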